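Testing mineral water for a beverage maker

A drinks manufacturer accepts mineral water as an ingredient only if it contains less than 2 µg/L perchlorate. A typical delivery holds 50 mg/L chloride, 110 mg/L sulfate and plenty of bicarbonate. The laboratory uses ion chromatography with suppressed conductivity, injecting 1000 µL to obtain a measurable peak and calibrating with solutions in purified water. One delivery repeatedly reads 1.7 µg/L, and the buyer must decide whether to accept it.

This reading does not establish a pass. The dissolved salts produce a broad peak whose tail distorts the perchlorate signal. Around 1 µg/L, a third to a half may be lost. The loss grows with injection volume and shrinks at higher concentrations, but just 15% would put this delivery at its limit. Replicates share the error, while clean standards escape it.

The analyst should spike a similar perchlorate-free water at 2 µg/L and at a higher level, then inject 500, 750 and 1000 µL. Recovery is the spiked water's response divided by that of an equal purified-water standard. The right volume gives 85–115% recovery at the limit with adequate sensitivity. If none does, barium/silver/hydrogen-form cartridges can remove sulfate, chloride and carbonate, with blanks and low spikes treated alongside the samples.

The existing reading, divided by recovery at the same volume and a comparable level, gives a provisional estimate. The delivery should be held for confirmation by matrix-matched calibration or mass spectrometry. Because the effect is not found consistently, each laboratory must measure it for itself.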